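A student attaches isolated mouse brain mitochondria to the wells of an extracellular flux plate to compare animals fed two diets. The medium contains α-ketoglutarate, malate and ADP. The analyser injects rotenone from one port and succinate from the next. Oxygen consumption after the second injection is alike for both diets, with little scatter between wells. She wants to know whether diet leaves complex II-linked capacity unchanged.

**1. Do the matching wells establish equal capacity?**

No. Both groups may be inhibited, which can hide a modest difference however well the replicates agree.

**2. Why does the starting medium matter after rotenone?**

Transamination continues, so α-ketoglutarate still favours formation of oxaloacetate, a complex II inhibitor. This is the likely explanation, although it remains unconfirmed.

**3. What should her next plate contain?**

She should replace α-ketoglutarate with 10 mM glutamate, which removes oxaloacetate, alongside 2 mM malate, and compare diets in that medium. Separate wells with the original medium will show any suppression in each preparation.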